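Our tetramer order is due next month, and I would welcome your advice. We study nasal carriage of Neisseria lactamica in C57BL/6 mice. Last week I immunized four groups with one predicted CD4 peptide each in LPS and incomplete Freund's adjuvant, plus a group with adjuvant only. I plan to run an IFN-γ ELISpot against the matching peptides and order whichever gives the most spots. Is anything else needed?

Picking the fullest well could buy you a tetramer for an epitope that is never presented from the bacterium. Synthetic peptide skips processing, so even a fragment of a cleaved signal sequence can score brilliantly.

Your mice are right for the job, but you need to add wells containing whole killed N. lactamica. On day 12, distribute 500,000 purified node and spleen CD4 cells and 300,000 irradiated naive splenocytes into each well. Test bacteria at several doses around 10⁸, with separate wells for matching peptide at 25 µg/mL, unrelated peptide, ConA and no antigen. Develop after roughly 46 hours and deduct the no-antigen spots. Accept only candidates whose bacterial and peptide responses both surpass those of your adjuvant group.

Do not substitute a check in bacteria-immunized mice. Their responders to any single epitope may be too rare to detect, whereas yours should already be expanded.

Order two passing candidates if you can. Experience with this approach is slim, so trust a tetramer only when enriched draining node samples show extra CD44-high CD4 binders after nasal colonization versus sham treatment, with negligible CD8 binding.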